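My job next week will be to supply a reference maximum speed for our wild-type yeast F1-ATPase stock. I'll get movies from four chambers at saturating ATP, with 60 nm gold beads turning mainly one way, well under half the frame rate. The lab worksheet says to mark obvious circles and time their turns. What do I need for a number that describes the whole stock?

I need the blurry rotors too. With our enzyme and beads, the worksheet's route runs roughly 20% slower than selecting and measuring by spectrum. Angle tracking drops turns on blurry tracks, so simply adding them won't help.

After removing doublets and tracking jumps, I'll compute every bead's two-sided power spectrum from x + iy, ignore slow drift and subtract backward from forward power. Where a clear forward peak remains, its fitted Gaussian center gives turns per second. That doesn't guarantee the true speed, but it is more precise, so I'll report the spectral mean.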